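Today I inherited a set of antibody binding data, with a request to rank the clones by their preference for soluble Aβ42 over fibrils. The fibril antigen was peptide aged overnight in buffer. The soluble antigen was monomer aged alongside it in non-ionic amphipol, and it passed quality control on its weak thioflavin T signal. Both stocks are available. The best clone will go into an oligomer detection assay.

First I must examine both antigens by negative-stain electron microscopy, across several fields, beside polymer alone. Monomer aged in amphipol can become abundant fibrils that barely register, perhaps because adhering polymer shuts out the dye. My ranking could therefore be comparing two fibril preparations. If so, I will remake the antigen by forming oligomers in dodecyl phosphocholine, adding amphipol, and removing detergent with adsorbent beads. That order can keep fibrils away, but fluorescence would look much the same, so I will image again and confirm oligomers before repeating the binding measurements.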